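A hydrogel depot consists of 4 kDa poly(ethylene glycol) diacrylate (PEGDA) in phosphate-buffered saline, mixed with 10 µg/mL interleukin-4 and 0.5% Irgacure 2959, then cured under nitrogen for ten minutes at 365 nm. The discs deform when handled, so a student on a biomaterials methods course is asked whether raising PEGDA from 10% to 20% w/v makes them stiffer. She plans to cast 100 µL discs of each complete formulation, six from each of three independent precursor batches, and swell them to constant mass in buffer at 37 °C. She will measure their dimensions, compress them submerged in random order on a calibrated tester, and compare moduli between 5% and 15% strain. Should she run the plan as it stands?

The comparison depends first on both formulations curing properly. At 4 kDa, 10% and 20% PEGDA contain about 50 and 100 mM acrylate, and both have enough polymer to form a continuous network. Nitrogen limits oxygen inhibition. Irgacure 2959 absorbs weakly at 365 nm, which slows initiation but also lets light pass almost evenly through a disc a few millimetres thick. Conversion may differ somewhat between formulations, but that is part of what changing the recipe does under this cure, which is the question she was set.

The interleukin-4 could in principle react with acrylates or consume radicals. However, 10 µg/mL is less than 1 µM, tens of thousands of times below the acrylate concentration, and it is present in both groups. Whether the protein survives curing matters for delivery, but has no bearing on the stiffness comparison.

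Swelling is a more plausible complication, because the discs will not keep their cast dimensions or concentrations. Could it erase the difference? A more concentrated precursor should form fewer wasted loops and more trapped entanglements, leaving more load-bearing chains per unit volume even at equilibrium. She also swells to constant mass and then measures dimensions, so differences in size will not be mistaken for differences in modulus. Ester hydrolysis in neutral buffer is slow relative to the day or so that equilibration should take.

The compression itself must resolve fairly soft samples. If a 100 µL disc is 8 mm across, it is about 2 mm thick, and the strain window spans roughly 0.2 mm. Even a modulus of 10 kPa would give a force change of about 50 mN, which is readily measurable with a small load cell. Starting at 5% strain reduces seating artefacts, submersion prevents drying, and random order keeps drift from favouring either group.

Finally, discs from one batch share preparation errors, so the independent replication is three batches per formulation. That would be thin for a subtle effect, but doubling the polymer content is expected to raise the modulus severalfold, well beyond ordinary weighing and casting variation.

None of these concerns undermines the comparison. She should run the plan as it stands.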